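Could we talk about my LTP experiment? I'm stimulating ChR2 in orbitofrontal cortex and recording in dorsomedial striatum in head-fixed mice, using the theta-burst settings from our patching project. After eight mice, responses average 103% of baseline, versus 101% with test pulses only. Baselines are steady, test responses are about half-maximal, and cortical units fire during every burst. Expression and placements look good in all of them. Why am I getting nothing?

My best bet is the protocol itself. In awake mice, theta-burst stimulation of orbitofrontal cortex can leave dorsomedial striatal responses essentially unchanged, so your null is probably real. It does potentiate some other pathways in awake animals, and why they differ is unknown, so test each variant against your test-pulse controls.

The slice protocol may not supply what striatal LTP needs. Patching experiments often provide postsynaptic depolarization, GABA-A blockade or reduced magnesium. In vivo, spiny neurons are hyperpolarized and under feedforward inhibition, and potentiation generally needs both NMDA receptor activation and well-timed dopamine. Check what your slice protocol provided besides light.

The next possibility is that the bursts aren't reaching striatum intact. ChR2 often follows poorly above about 40 Hz, and firing during every burst could mean just one spike. Look at your existing induction recordings pulse by pulse, for both cortical spikes and striatal responses. If they collapse after the first pulse, slow to 20 to 25 Hz or switch to Chronos, though a faster opsin alone may well not give you LTP.

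If transmission holds up, add dopamine. I'd pilot ten trains, 15 seconds apart, each containing ten bursts at about 10 Hz, with four pulses per burst at up to 50 Hz. Follow each train's onset within about a second with an unexpected sucrose reward. Stimulating nigral dopamine neurons gives tighter control, but needs another opsin, and blue light also activates red-shifted ones. If dopamine doesn't help, pair the input with direct optogenetic depolarization of spiny neurons. Include a group receiving the added manipulation alone.

The field potential could also be hiding a change, since it pools D1 and D2 neurons, which can shift in opposite directions, along with presynaptic and volume-conducted signals. Infuse NBQX locally in one or two mice to identify the synaptic component, then reanalyze its slope across the whole time course. An early rise that fades would favor repeating induction in three or four bouts, five minutes apart.

I wouldn't add mice under the current settings. Try reward pairing in any that are still implanted, comparing responses during stillness. Then confirm that the response can change: cocaine (20 mg/kg, intraperitoneal) should acutely enhance it, and five minutes at 60 Hz should depress it, though ChR2 may follow that train less well than Chronos. If fields remain flat after pairing, induce in vivo and measure AMPA/NMDA ratios in identified D1 and D2 cells in slices, against sham controls.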